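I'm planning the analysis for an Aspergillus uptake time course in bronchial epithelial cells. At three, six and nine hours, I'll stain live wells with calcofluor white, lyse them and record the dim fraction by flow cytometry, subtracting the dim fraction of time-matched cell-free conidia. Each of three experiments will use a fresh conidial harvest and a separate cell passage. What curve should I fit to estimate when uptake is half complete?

Many readers will ask about pseudoreplication, but your separate harvests and passages provide independent repeats. My concern is the subtraction, which borrows its background from organisms living an easier life than those in the test wells. Inhibited cells often stop displaying a marker without going anywhere. High-dose cisplatin, for instance, almost wipes out the identifying stain of cultured inner ear hair cells, probably by halting protein production, so cells that are still present get counted as dead.

Your epithelium inhibits conidia by the first time point, without having to engulf them, and stalled germination probably leaves less carbohydrate for the dye. Your curve could seem to plateau at three hours, when real uptake has barely started.

Don't fit anything to those fractions. Conidia outside epithelial cells can stain weakly, and a correction based on cell-free wells inherits the error however well the times match. Prelabel all conidia, fix wells at each time, and apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to show host membranes. Collect confocal stacks from top to bottom and classify 100–200 cell-associated conidia in each of three wells per experiment. Plot the percentage fully enclosed, and estimate a half-time only if that percentage levels off.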